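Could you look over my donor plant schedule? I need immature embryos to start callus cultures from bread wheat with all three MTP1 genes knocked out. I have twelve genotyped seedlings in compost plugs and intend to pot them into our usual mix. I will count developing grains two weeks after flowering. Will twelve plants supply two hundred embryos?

In that mix, expect none. Without MTP1, ordinary compost zinc poisons both anthers and carpels, and even soil with half as much prevents selfed seed.

Wash the plugs completely off the roots now and replant in equal volumes of sand and perlite. Give an otherwise complete nutrient solution containing just 0.005 µM ZnSO₄ three times a week throughout growth. Fertility should return, but the evidence is limited to one cultivar, so compare grain set with wild-type siblings treated identically before booking your dissections.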